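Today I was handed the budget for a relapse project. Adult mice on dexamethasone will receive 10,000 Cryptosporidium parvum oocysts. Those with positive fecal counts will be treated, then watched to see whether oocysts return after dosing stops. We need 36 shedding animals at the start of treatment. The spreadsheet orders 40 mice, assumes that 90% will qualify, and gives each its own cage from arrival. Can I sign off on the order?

I cannot sign yet. Ninety percent suits mice living in fours. Alone, only about 55–60% may shed, and much more lightly, leaving me around 23 animals whose relapses could be hard to see. I will budget for fours, randomize whole cages, and separate marked mice for just ten minutes to collect pellets. If 36 assumes independence, I must multiply it by 1 + 3ρ, with ρ the within-cage correlation. Returning oocysts could also reflect reinfection, so I will assess recurrence by cage. These rates rest on little evidence, so I am funding a pilot first.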